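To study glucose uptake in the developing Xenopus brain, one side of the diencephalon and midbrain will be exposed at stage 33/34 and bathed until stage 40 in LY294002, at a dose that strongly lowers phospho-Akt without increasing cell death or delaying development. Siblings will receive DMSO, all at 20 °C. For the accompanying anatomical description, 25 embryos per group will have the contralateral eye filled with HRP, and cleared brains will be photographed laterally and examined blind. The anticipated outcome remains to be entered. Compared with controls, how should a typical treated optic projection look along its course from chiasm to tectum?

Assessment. Control retinal axons cross the chiasm, climb the lateral diencephalon, bend caudally at its middle and reach the tectum by stage 40. At stage 33/34 the leading axons are only entering the ventral tract, so most of this route will be travelled under PI3K inhibition, over more than a day at 20 °C.

General toxicity is an unlikely source of change, since the dose neither increases death nor delays development. The projecting eye is not directly exposed, and its first axons have already crossed, so the chiasm and tract entry should be preserved. A direct action on growth cones is more plausible, because PI3K contributes to extension and steering. Other pathways also sustain extension, however, and this effect alone might produce only a somewhat shorter tract on the usual course.

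That mild forecast assumes that the guidance landscape remains intact while the axons advance, yet the neuroepithelium is bathed too. The caudal bend depends on Slit1 and Sema3A made by neighbouring forebrain cells. Their expression needs continuing FGF receptor signalling, of which PI3K and Akt form a major output. Strong inhibition could therefore let these transcripts and proteins run down within hours, in tissue that remains alive and correctly staged. Axons reaching the bend later in the treatment would meet depleted cues with growth cones already less able to respond.

The remaining issue is whether such axons would wander onward or stop. Losing a repellent might suggest straight overshoot, but these cues act together to move axons through a choice point where growth cones naturally slow. Their joint decline, combined with weakened protrusion, favours arrest there.

The entry should predict a projection that looks normal from the chiasm through the ventral diencephalon, then stalls around the mid-diencephalic bend, with most axons failing to turn caudally and few reaching the tectum. Confidence is moderate, and higher for failure at the bend than for the exact balance between stalled and straying fibres.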